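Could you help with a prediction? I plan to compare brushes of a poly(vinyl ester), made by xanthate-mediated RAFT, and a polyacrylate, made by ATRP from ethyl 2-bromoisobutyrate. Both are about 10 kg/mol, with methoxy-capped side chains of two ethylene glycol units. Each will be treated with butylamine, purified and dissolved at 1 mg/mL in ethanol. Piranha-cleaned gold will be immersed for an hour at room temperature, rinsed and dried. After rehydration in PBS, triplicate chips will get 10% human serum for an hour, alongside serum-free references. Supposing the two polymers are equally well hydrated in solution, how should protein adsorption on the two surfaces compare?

Equal hydration would suggest similar protein resistance only if both polymers formed comparable layers, so the first question is what holds each to the gold. Butylamine cleaves the xanthate on the poly(vinyl ester) to a thiol, which can chemisorb even after oxidation to a disulfide. The ATRP polyacrylate, however, ends in a bromide and contains no sulfur. Butylamine can displace that bromide to give a secondary amine, but cannot create a thiol.

That amine and the ether side chains could adsorb on clean gold, but they would have to hold crowded chains through rinsing, PBS and competition from serum. This is unlikely for such weak contacts. Rinsing should leave a thin, patchy film that proteins can penetrate or displace.

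Butylamine can also attack side-chain esters, and the poly(vinyl ester) thiol, on a carbon bearing an acyloxy group, is somewhat labile. Mild, brief treatment should spare most side chains, and partial loss of thiol is tolerable because 1 mg/mL supplies a large excess of chains. Even so, an hour of grafting will probably give only a modest density.

The polyacrylate chips should therefore adsorb more protein, possibly approaching bare gold, while the poly(vinyl ester) chips should show reduced adsorption. The difference would reflect anchoring rather than backbone chemistry, and serum-free references would not correct it. A fair comparison needs a sulfur anchor on the polyacrylate, from a disulfide initiator or thioacetate substitution and deprotection, followed by confirmation of similar grafting densities from dry thickness after a PBS soak.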